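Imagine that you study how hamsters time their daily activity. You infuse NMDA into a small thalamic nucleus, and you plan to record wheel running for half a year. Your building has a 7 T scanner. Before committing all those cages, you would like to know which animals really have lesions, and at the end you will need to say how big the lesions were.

Take a T2 scan at one hour. The swelling is brightly visible and widest then, and vehicle gives next to nothing, so a blank suggests failure. But that glow is roughly five times the eventual damage. For size, stain for NeuN, add up the neuron-free areas, and multiply by the distance between sampled sections. Cresyl violet also colours glia, so at low power you would catch about half, and less after six months. This comes from rats, and results vary between labs, so check scans against histology in your first hamsters.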